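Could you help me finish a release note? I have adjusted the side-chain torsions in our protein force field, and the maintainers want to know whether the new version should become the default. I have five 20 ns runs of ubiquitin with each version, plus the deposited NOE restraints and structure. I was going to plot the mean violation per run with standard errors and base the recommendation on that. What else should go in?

Changing the default is a claim about proteins generally, and your standard errors only describe how repeatable ubiquitin is. Another protein could reverse the order. Here is what I would do first.

Start by rescoring what you have. The experiment averages over conformations, so treat your five equal-length runs as one ensemble. Average each distance within a run as r = [mean(d^−p)]^(−1/p), then across runs as R = [mean(r^−p)]^(−1/p). The exponent is 3 for windows no longer than about the tumbling time and 6 for much longer ones. Try both here. Average max(0, R − bound) over every restraint, making sure pseudoatom corrections enter only once. Your per-run scores remain useful for finding unstable trajectories.

Now sort the violations by size. Several on one residue should send you back to its assignments, especially since you changed side-chain behavior. If a correction is warranted, give it to both versions and show original and corrected scores.

Most of your effort should then go into adding proteins. Aim for dozens of diverse monomers without ligands, at least in triplicate, using identical settings and windows. Note whether either version's relatives refined the reference structures. Alongside NOEs, assess errors in J-couplings, backbone and native hydrogen bonds, polar and nonpolar surface area, radius of gyration, secondary structure and size-normalized RMSD, keeping structural measures by run.

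Analyze each metric with a mixed-effects model: version is fixed, while protein and replicate within protein are random. Drop the replicate term for pooled NOEs, and power-transform the metric if residuals are non-Gaussian. Test version by a likelihood ratio between maximum-likelihood fits, and control the false discovery rate in the pairwise comparisons. Finally, remove each protein and replicate in turn.

Related versions may differ by mere hundredths of an ångström in mean violation. That expectation rests on short, unconverged runs, so extend some to check. Put effect sizes and any trade-offs in the note, even if they leave no winner.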